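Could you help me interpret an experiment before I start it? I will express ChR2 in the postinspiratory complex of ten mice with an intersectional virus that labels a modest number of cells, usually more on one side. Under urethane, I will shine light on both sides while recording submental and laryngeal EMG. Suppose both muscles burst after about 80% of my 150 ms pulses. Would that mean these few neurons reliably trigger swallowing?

That result alone would not establish it. With reduced, uneven expression in this preparation, light can activate both muscle groups in a response that resembles a swallow but runs backward. Your 80% could include many of these. They probably come from recruiting too few neurons, or mostly those on one side.

First, record reference swallows by putting 0.1 cc of water in the mouth, allowing that some affected mice will not swallow it. Then replace your single pulse length with 40, 80, 120, 160 and 200 ms, giving 25 bilateral pulses of each at 0.75 mW per laser and random respiratory phases.

For every response, subtract the submental peak time from the laryngeal peak time, and plot burst duration against pulse length. A swallow gives a positive difference, outlasts short pulses and keeps its duration. The lookalike gives a negative difference and lasts longer as the pulse lengthens. Judge by timing, since real light-evoked swallows can be weaker than water swallows.

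Report the reversed, lengthening responses separately as ambiguous, and base your claim of reliability on the swallows that remain.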